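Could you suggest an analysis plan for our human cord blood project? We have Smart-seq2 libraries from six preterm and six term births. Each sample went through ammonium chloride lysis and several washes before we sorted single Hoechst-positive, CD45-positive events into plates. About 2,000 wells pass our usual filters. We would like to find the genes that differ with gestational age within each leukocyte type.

Measure haemoglobin transcripts before comparing the groups. Reticulocytes can survive lysis and slip into a leukocyte's droplet without adding a DNA signal. The well passes your filters, but globin takes reads from everything else. Around 40% of wells can be affected in mouse blood, although the evidence is limited and your rate may differ.

For each well, calculate the mean of log(CPM + 1), where CPM means counts per million, over HBA1, HBA2, HBB and the fetal genes HBG1 and HBG2. Record globin's share of total counts too.

Draw histograms of the score and each gene. Separate peaks in which the genes rise together suggest co-sorted cells, whereas an even background shared by empty wells suggests free RNA. Define tiers at the troughs, or use the score itself if there are none.

Keep wells with a convincing leukocyte profile and enough non-globin reads, remembering that cord blood also contains nucleated erythroid cells. Add tier to your expression model, and tabulate it by donor, plate and birth group. Finally, confirm that clusters do not track tiers and that the gestational differences hold in globin-free wells.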